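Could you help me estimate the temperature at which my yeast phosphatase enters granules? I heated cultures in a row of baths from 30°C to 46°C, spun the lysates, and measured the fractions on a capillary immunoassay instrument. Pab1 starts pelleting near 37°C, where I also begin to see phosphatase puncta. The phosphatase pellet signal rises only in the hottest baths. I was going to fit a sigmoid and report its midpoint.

Crosslink the cells before breaking them. Repeat the series, treating half of every culture straight after heating with 1% formaldehyde for 1 hour on ice, then quenching with 0.1 M glycine. Keep the other half native. Reverse crosslinks before loading (95°C, 20 minutes), and normalize each series of pellet-to-supernatant ratios to its own 30°C sample.

Your present midpoint may mark where the association becomes sturdy enough to survive extraction. Proteins in mild-heat puncta can wash out even while Pab1 sediments. Fixation may retain yours, but support is limited, so compare both curves with puncta counts.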